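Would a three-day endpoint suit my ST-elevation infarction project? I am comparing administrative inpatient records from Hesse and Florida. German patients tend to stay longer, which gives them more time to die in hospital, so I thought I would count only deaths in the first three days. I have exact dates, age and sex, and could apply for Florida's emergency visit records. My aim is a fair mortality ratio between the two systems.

Inpatient records are created when a hospital bills an encounter as a stay. In Hesse, that normally includes someone who dies just after arriving. In Florida, the same death may become an outpatient claim. Your short window is likely to magnify the resulting bias against Hesse, because arrival-day deaths make up more of the total.

Apply for the emergency records. Count deaths without admission whose first-listed diagnosis meets your definition, and add that number to both Florida's deaths and its cases. Add nobody who was released or transferred alive. While you wait, remove everyone admitted and discharged on the same date, dead or alive, from both datasets, and divide the remaining deaths by the remaining cases. This second approach understates absolute mortality, but the two corrections should give similar ratios. Check that they do, since the evidence behind them is narrow.

Use in-hospital death within 30 days as your main endpoint, standardize by age and sex, and keep transfer handling unchanged. Publish corrected and uncorrected ratios together, listing unequal stays and severity as remaining limitations.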